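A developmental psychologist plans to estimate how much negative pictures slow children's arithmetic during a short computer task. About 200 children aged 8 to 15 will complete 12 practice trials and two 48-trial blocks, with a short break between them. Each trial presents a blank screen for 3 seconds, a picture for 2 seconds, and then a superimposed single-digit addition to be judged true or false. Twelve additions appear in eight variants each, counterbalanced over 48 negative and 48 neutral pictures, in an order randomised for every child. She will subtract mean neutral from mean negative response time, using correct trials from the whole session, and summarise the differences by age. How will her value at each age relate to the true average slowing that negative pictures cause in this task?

The detail to notice is that she pools 96 trials over which the children may change. They may get faster with practice, tire towards the end, or react less to the fortieth unpleasant picture than to the first.

For practice or fatigue to bias the subtraction, one picture type would have to fall systematically earlier than the other. Here the order is randomised for each child, so negative and neutral trials are spread equally over the session on average. Any general drift enters both means and cancels, while chance imbalances add a little noise that averages out across children. Counterbalancing likewise keeps problem difficulty from favouring either picture type.

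Habituation is different because it could shrink the emotion effect itself. However, she wants the average slowing during this task, and any habituation is part of that average. If, for illustration, the slowing were 150 ms in the first block and 50 ms in the second, the true session average would be 100 ms, and that is what pooling would estimate. The same holds if teenagers habituate faster than eight-year-olds, because each age group's value still describes what happens to that group over these trials. Errors on single-digit sums should be few enough that using correct trials leaves the session well represented.

Her value at each age should therefore be an essentially unbiased estimate of the average slowing of correct responses in this task, differing from the true value through ordinary sampling error. With 48 trials per condition, an individual child's difference will be noisy, but group means will be much steadier, with the widest uncertainty probably among the youngest, whose times vary most. She can pool both blocks as planned and report each age's mean difference with a confidence interval calculated across children.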